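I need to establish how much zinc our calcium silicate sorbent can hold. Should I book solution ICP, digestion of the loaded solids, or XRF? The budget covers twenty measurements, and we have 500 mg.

Book solution ICP, which gives you a whole isotherm from little material. Shake 20 mg portions in 20 mL of zinc nitrate for 24 hours at six levels, roughly 25 to 1,000 mg/L Zn, then filter and acidify.

Spend twelve measurements on those in duplicate (240 mg), one on the stock, two on sorbent-free controls and two on digesting your most heavily loaded solids to confirm the mass balance. Save three for higher concentrations if uptake hasn't plateaued. XRF is only worthwhile with matched standards and more powder.

Start near pH 5 and record every final pH. Calcium silicate makes water alkaline, and above about pH 7 zinc can precipitate and inflate your result. If that happens, hold the pH near 6 or report an apparent capacity.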